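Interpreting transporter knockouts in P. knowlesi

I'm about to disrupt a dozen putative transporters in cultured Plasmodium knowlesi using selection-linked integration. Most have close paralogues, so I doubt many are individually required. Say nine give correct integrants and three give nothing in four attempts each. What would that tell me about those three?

List the three as undetermined and make conditional knockouts of them. In P. falciparum blood stages, this approach can fail again and again on dispensable genes, so where few targets are essential, most holdouts can be non-essential. In P. knowlesi, treat that as a risk to check by including several known dispensable targets.

Inducibly excise each holdout's functional region, verify the loss, and compare growth with uninduced parasites over about four cycles. Write "essential" only for a transporter whose confirmed removal stops the parasites multiplying.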